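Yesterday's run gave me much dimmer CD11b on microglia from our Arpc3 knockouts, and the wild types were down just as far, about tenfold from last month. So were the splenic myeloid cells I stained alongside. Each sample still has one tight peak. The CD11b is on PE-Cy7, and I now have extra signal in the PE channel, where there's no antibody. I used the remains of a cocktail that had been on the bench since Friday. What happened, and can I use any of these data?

Your PE-Cy7 almost certainly degraded on the bench. Light and warmth break down the tandem, so it emits less in the Cy7 channel and more as plain PE. That explains the new signal and the equal drop across genotypes and tissues.

You can probably keep counts and percentages if the CD11b-positive cells still separate cleanly, after redrawing the gates. Don't use the CD11b intensities or compare them with last month's. Treat other markers cautiously too, especially other tandems and channels that PE spills into, because your usual compensation no longer fits.

Before the next run, I'd do the following:

1. Stain spare splenocytes or compensation beads with the stock antibody and, if any remains, the old cocktail. A bright stock with little PE signal confirms that only the cocktail failed.
2. Replace the vial if the stock also looks bad, after checking the cytometer's QC and settings.
3. Make the cocktail on the day, keep it cold and dark, and use the same vial for your compensation control.

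If you have unstained cells left, stain those with a fresh mix. Restaining yesterday's tubes is unlikely to help, since the degraded antibody already occupies the epitope. If this keeps happening, move CD11b to a non-tandem dye such as APC.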